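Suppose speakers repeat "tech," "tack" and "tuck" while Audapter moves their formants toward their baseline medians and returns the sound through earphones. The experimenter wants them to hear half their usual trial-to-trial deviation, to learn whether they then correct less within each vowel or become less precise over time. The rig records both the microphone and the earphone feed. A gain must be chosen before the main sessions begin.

Let p be a token's produced deviation from the median, and let g be the gain. The software requests a heard deviation of g × p. To deliver it, the software must estimate formants and filter real speech, which adds an error e:

h = g × p + e.

If e has zero mean and is independent of p, the mean squared magnitudes add. Writing k for the root-mean-square size of e relative to p gives a heard-to-produced ratio of sqrt(g² + k²).

For large g, this is almost g, so magnification looks accurate. As g approaches 0, it levels off at k. Natural deviations are small, so this floor can be around one half. A setting of 0.5 would then attenuate too little. This model is simplified, intermediate gains are untested, and the floor may vary between rigs, so the ratio has to be measured.

Because e is absent from logged targets, extract formants from both recordings with an independent offline tracker. Because formants move, use matching windows: 40–60% of the vowel, plus 5–30% for online correction.

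Put both formants on a common scale with c = 1200 × log2(F / baseline median), using offline medians for each speaker, vowel and window. A trial's distance is D = sqrt(c1² + c2²), and the practical ratio for a speaker is R = mean heard D / mean produced D.

Gain 0 exposes the floor, so pilot it first and go higher only if R is clearly under 0.5. Offline errors and constant offsets also raise R, so inspect tracks and include gain 1, which should return about 1. Decide in advance to exclude attenuation with R of 1 or more, while reporting the full sample's ratios.

Since speakers receive h, interpret their behavior against R. The remainder may or may not be audible, so unchanged centering cannot show independence from hearing unless early heard deviation was negligible. Finally, averaging can conceal gradual change, so examine stages of about 15 trials, using 95% ellipse areas to separate spread from drift.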